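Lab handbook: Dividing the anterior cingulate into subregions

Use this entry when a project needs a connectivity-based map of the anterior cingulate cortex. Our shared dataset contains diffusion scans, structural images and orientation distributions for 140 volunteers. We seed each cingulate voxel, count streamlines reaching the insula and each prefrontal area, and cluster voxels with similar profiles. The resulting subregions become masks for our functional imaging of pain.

1. Inspect insular and ventrolateral prefrontal streamlines before clustering. Dominant anterior–posterior bundles can divert them, distorting subregion boundaries.
2. If they are scarce and intervening orientations run mainly anterior–posteriorly, align participants' voxels and directions so that amplitudes are comparable.
3. Within the deep frontal crossing only, divide each voxel's amplitude in each direction by its across-participant standard deviation. This favors weak, consistent orientations.
4. Retrack with unchanged settings, and check routes against tracer anatomy, because human ground truth is lacking.
5. Report both clusterings, since evidence is limited and multi-tissue deconvolution is untested.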